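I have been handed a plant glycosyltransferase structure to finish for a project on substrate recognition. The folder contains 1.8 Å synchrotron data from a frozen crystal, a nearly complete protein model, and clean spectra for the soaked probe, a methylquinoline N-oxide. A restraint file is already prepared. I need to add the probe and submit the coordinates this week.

Those spectra only tell me what entered the drop. This oxygen can move onto a ring carbon, apparently in the beam, though evidence is limited. Checking only for oxygen loss would miss that, and the prepared restraints would keep the wrong isomer looking respectable.

Before building, I'll clear the pocket waters, calculate a difference map, orient the ring using its methyl group, and find the oxygen. If it sits on the neighboring carbon, I'll refine both isomers identically and submit the 2-quinolone if local density supports it, naming the soaked compound too. An unclear map means keeping the N-oxide with a caveat.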